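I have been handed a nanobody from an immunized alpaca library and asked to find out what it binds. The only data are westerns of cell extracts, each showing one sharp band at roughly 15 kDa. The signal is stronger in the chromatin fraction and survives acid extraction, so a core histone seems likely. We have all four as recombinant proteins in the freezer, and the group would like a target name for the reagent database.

A hasty answer would name one polypeptide, or rule out unmodified histones because four single-protein lanes were blank. Neither follows from that band. Histones run close together and can probably reassociate on the membrane as SDS leaves, so a nanobody that needs the H2A–H2B dimer can still give a clean western. Above all, my first gel needs partners sharing lanes.

I'll use 15 wells, with ladder in 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, an order that stops spillover from uniting partners. H2A plus H2B goes in 8, H3 plus H4 in 9, and all four in 10. Lanes 13–15 get ladder, extract and all four, and empty wells get sample buffer.

If nobody has assembled complexes, I'll make equimolar mixtures. I'll start near 0.5–1 µg per histone, identical alone and mixed, and adjust against the histone staining of an extract load that gives signal. The original gel and transfer conditions stay, since sharper separation might pull partners apart.

After checking transfer with Ponceau, I'll cut through lane 13, probe the large piece with nanobody, and give the small piece only detection reagents. If a lone histone reacts, it is sufficient. If a pair reacts and its members don't, binding depends on the partner. If only the full mixture reacts, I'll drop each histone in turn.

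To confirm, I'll blot the partners separately, incubate replicate strips with soluble partner or buffer, wash and probe. Only strips given the complementary partner should react. I'll also run an ELISA on single histones, dimers, tetramers and nucleosomes, diluted serially from 10 µg/mL, with an irrelevant nanobody as a negative control and conventional antibodies to verify coating. Modifications, variants and other proteins come next if complexes also fail.

I don't know how common this behavior is, as the evidence rests on one nanobody. Even a clear result won't tell me whether both subunits are touched.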